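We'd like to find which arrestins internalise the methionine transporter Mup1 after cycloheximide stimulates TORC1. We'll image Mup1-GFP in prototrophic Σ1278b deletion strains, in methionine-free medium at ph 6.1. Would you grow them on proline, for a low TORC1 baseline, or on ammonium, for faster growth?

You'll be inferring function from location alone, and a backup can keep location normal after function is lost. A lamin that assembles badly, for example, still lines the nucleus because its lipid anchor holds it there. If Mup1 has a backup way inward, a relevant arrestin will look irrelevant.

Can1 shows this pattern, for reasons nobody knows. On proline, cycloheximide internalises it without Art1 or Bul1/2. On ammonium lacking its substrates (arginine, lysine and histidine), Bul1/2 are required, and the drug still raises TORC1 activity.

I would therefore favour 10 mM ammonium sulfate, though for Mup1 this is only a suspicion. Pilot the deletions in both media, verify surface localisation, and give 50 µg/mL cycloheximide for three hours, reporting each medium separately. For further work on proline, try an ammonium stimulus in ypt6Δ cells.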